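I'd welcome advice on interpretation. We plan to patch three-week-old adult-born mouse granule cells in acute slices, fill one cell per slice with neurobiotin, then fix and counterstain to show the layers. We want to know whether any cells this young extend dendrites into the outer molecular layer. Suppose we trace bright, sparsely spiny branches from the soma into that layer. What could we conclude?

The usual fear is following a neighbour's branch by mistake, but filling one cell per slice disposes of that.

You will also be cutting and loading living cells before describing their anatomy, and cells can remodel under such treatment. Young granule cells prepared this way can show about 45% fewer spines per micrometre than perfusion-fixed ones, even with intense labelling, although sliced CA1 gains spines. Retraction may be responsible. Anyone measuring native density would be misled, while treatment ratios would fare better.

To mislead you, however, the change would have to produce the observation on which your claim rests. Your branches may well have lost spines, but losing spines cannot carry a dendritic shaft into another layer. You could conclude that at least some cells reach the outer molecular layer by three weeks. Fill and trace as usual, and show each continuous branch against the counterstained boundaries.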